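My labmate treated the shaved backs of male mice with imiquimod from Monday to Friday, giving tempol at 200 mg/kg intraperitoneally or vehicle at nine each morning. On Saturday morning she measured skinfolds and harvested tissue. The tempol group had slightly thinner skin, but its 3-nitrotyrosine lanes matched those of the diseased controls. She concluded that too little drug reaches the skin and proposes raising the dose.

Blaming delivery reads too much into Saturday's samples. Even an effective Friday injection would leave nitrotyrosine back at diseased levels by then, although the skin could remain thinner.

She should keep the dose and repeat the experiment, measuring skinfolds on Saturday, injecting once more, and freezing skin 30 minutes later, when suppression should be visible. Vehicle mice need identical injection and cream timing. The best interval is not firmly established, but retaining a next-day pair of groups will show her whether the original harvest simply came too late.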